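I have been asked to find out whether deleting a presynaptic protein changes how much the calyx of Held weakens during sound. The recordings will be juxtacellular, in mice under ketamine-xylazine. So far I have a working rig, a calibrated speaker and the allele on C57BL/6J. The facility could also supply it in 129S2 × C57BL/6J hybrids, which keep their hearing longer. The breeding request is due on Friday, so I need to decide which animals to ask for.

I need synapses that still have room to weaken. The hybrids fire at least twice as fast in silence and barely depress further with sound, probably because that firing has already depressed them. Both genotypes could look flat.

I will therefore request pure C57BL/6J littermates and record at 30–60 days, checking their hearing. I will log each cell's spontaneous rate and compare genotypes separately below and above 20 Hz, relying most on the quiet cells. The strain evidence is thin, so I will check that my first quiet controls fall to roughly 60% of baseline.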